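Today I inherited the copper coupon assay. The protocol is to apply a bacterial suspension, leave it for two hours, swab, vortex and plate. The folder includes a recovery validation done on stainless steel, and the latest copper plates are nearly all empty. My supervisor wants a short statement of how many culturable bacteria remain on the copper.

I cannot borrow that steel validation. Contact plates roughly match swabs on steel, yet can give 100–1,000 times more colonies on copper, probably because injured cells recover on gel but die during swabbing and vortexing. My empty plates could conceal hundreds of recoverable cells. I will run both methods on separate, equal areas of both metals under matched conditions, calculate G = mean log10(contact count) − mean log10(swab count), and take G(copper) − G(steel) as the copper-specific gap. Blanks make that a lower bound. My statement will give each method's count separately.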